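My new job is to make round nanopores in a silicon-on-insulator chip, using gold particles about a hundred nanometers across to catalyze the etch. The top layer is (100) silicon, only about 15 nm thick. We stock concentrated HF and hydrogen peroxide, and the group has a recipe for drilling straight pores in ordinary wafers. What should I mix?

Ordinarily I'd trust an HF-rich wafer bath, but it can contain enough peroxide to drive gold sideways through a thin film, cutting long slits. Less peroxide gives round pores, more likely because particles drop off at the oxide than because they merely move more slowly. I need about 20 mM peroxide with HF still near 19 M, and should expect a few tracks under SEM anyway. With full precautions against lethal HF exposure, I'll mix fresh water, 49% HF and 30% peroxide at 160:320:1 by volume and etch for 60 seconds.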